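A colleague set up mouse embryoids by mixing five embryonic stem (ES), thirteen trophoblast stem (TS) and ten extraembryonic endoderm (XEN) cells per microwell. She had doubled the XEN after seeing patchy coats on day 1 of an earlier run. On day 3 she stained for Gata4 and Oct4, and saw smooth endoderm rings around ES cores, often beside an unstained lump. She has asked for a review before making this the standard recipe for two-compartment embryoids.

Bring XEN back to four or five cells and titrate it with ES and TS unchanged. The patchy day 1 coats were probably normal, and their gaps are where TS attaches. XEN grips ES more firmly than TS does, so ten cells can close around ES first. Her unstained lumps may be excluded trophoblast. Further culture is unlikely to bring it inside, because sorting is largely over after 24 hours.

She should add a TS marker such as Tfap2c, since smooth rings alone cannot establish success. She should then compare four, five, seven and ten XEN cells on days 1 and 3, recording direct ES–TS contact and which compartments lie inside the ring. The standard recipe should preserve contact and enclose both by day 3.

Even at a suitable dose, only about one wild-type structure in seven may be correct. Split compartments belong in a separate tally.

The dose effect is supported mainly by example images, and other groups' experience is inconsistent. Her own counts across repeated runs should decide whether it applies.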